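Spots that stain for phosphorylated vinculin, but not for "total" vinculin, look like obvious artefacts. In developing mouse heart, they are real. Common antibodies against this adhesion protein fail to see the modified form, possibly because the phosphate alters its shape, and demanding overlap removes most of the genuine signal.

Sugar biologists face a related trap. They detect a modification called 3-O-sulfation with the protein antithrombin, which binds only certain arrangements of it. Cells can lose that binding yet keep most of the modification. In both fields, the probe covers less than its users assume.

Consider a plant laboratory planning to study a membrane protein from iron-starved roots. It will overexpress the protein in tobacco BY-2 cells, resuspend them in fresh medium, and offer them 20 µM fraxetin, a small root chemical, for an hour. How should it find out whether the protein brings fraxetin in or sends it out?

Any measure of "how much is inside" makes the same claim to completeness. A fraxetin assay is as particular as those antibodies or antithrombin, and its blind spot is fraxetin bearing sugar. Within the hour, ordinary BY-2 cells turn more than half the dose into these glycosides and keep nearly all of them.

An undercount is therefore predictable. Less predictably, and for reasons still unsettled, cells with an exporter can hold extra free fraxetin while their much greater stock of glycosides dwindles. The laboratory could announce an importer and have it backwards.

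Direction should come from counting the original compound and its conjugates on both sides of the membrane. Treat control and overexpressing cultures identically, at equal density, then filter and promptly freeze cells and medium. Extract the cells in acidified methanol and analyse both fractions by liquid chromatography and mass spectrometry, with fraxin as a glycoside standard. Check the summed moles against the dose, since uneven losses can imitate transport. Export is supported when overexpressing cells keep a smaller share of the total and their medium contains more.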